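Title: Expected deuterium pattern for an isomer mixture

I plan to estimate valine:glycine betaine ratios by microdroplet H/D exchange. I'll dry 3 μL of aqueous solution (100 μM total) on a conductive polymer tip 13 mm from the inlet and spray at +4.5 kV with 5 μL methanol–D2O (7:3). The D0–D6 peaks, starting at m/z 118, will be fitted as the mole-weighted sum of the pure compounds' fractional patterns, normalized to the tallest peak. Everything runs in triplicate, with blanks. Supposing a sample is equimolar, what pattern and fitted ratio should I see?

Expect a pattern dominated by D0 and D1, with a weaker D2–D4 tail, and a fitted ratio that probably overstates betaine. You shouldn't count on recovering 1:1.

Protonated valine has four exchangeable hydrogens, three on nitrogen and one on the carboxyl group, so it spans m/z 118–122. Protonated betaine has only one and gives 118 and 119. D5 and D6 should contain little beyond natural isotope contributions.

With ordinary methanol, about two-thirds of your solvent's exchangeable hydrogen is deuterium. If exchange reached equilibrium and both compounds responded equally, D0–D4 would be roughly 45:100:40:50:25. Incomplete exchange or back-exchange with room moisture would shift this towards lower masses.

Equal response is the assumption that matters. The spectrum weights each pattern by the ions that compound produces, and converting the pure spectra to fractional patterns discards that information. Betaine has a permanent quaternary ammonium group and a very high proton affinity, and it generally responds more strongly than valine in positive spray. If its response were five times greater, for illustration, your equimolar sample would fit as 1:5 valine:betaine. The fit could still look excellent, and neither triplicates nor blanks would expose the bias.

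Run known mixtures, including 1:1, at 100 μM total in the same matrix and with the same drying and spray conditions. Use them to obtain a response factor or calibration curve that converts fitted ion ratios into mole ratios.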